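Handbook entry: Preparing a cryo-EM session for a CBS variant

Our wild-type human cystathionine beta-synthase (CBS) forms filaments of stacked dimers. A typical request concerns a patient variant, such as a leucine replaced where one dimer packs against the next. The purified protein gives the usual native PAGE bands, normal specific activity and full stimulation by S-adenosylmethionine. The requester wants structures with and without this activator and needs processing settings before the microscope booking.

Most people would load the wild-type filament tracing settings first. Those could miss nearly everything, because this variant may freeze as free dimers. Dimers can catalyze and respond to activator, and gel bands do not prove that filaments exist on grids.

1. Locate the residue in the filament model, since position is the better warning. Residues that reorient on assembly or support backbone contacts count as interface.
2. Melt both proteins together and calculate ΔTm = Tm(variant) − Tm(wild type). A drop adds suspicion but sets no cutoff, because a destabilized domain also melts early.
3. For an interface change like this leucine, blob-pick at dimer size first, so that free particles are found. Use a box 1.5–2 times the dimer's longest axis, add a larger pick for tetramers, and impose no helical symmetry.
4. Add tracing if micrographs or reference-free classes show filaments. Some interface variants keep them, and the evidence behind this advice is preliminary.
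5. Freeze wild type at matching concentration and buffer, so that missing filaments can be interpreted.
6. Check solubility with activator and screen that condition separately, because ligand can change assembly.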